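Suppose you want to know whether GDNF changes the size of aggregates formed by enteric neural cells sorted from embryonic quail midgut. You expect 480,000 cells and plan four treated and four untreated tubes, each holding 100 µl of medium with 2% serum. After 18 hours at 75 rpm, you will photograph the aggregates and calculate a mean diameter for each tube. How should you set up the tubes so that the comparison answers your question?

Start with N cells, of which a fraction f joins k similar aggregates. If each cell occupies a packed volume v, then kπd³/6 = fNv, so diameter d = (6fNv/πk)^(1/3).

Expecting more cells to give bigger aggregates assumes that k stays about fixed. In these cultures it doesn't. Diameter is nearly level across 0.17–0.5 million cells/ml, then falls at 0.67–1.0 million as aggregates become much more numerous. The equation doesn't explain why. Competition among early clusters and spent medium are both unproven possibilities.

It follows that all tubes should share a density well inside the level range. Dividing up your whole harvest gives 0.6 million cells/ml, beyond that range. Choosing 0.3 million leaves room for counting errors and requires 300,000 × 0.1 = 30,000 cells per tube.

Is this sure to work? It does remove starting density as a difference between groups, whichever explanation is right. It cannot guarantee a fair comparison alone, because time, speed and cell composition also affect diameter. So dispense 30,000 cells per tube from one mixed pool, and rotate all eight together for 18 hours.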